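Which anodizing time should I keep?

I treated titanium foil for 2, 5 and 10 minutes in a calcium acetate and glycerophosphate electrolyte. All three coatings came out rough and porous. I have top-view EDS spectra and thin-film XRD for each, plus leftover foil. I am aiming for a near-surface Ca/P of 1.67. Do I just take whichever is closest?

Polish cross-sections before deciding. Top views of rough, layered coatings mix depths and may distort X-ray absorption. They can read up to roughly 0.5 above sections, unevenly enough to reorder your samples.

Make at least three line scans across each coating at 12 kV. Average the outermost 2 µm, leaving out resin, voids and the titanium-rich inner layer (use 0.5 µm for coatings around 1 µm thick). Divide mean Ca by mean P in atomic percent for each scan. Validation is limited, so compare the ranking with your XRD. Report both views, since polishing may wash out calcium salts.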